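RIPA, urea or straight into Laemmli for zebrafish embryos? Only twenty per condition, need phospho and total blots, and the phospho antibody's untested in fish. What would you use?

I'd go straight into Laemmli. With only twenty embryos, a single tube minimises losses, and SDS quickly stops phosphatases once the tissue is disrupted.

For embryos up to about three days old, dechorionate and deyolk first, because yolk proteins distort the gel. Pipette gently in ice-cold calcium-free Ringer's with phosphatase inhibitors, spin at 300 g for 30 to 60 seconds, and remove the liquid. Immediately add 40 to 60 µl of reducing Laemmli, homogenise with a pestle, heat at 95°C for five minutes and spin. Load about five embryos per lane, or ten at early stages.

Block in 5% BSA/TBST and probe phospho first, then strip for total. Two-colour fluorescence is better still if the antibodies come from different hosts.

Choose RIPA with inhibitors if you need an immunoprecipitation or a standard BCA assay. Keep urea for a target that aggregates or dissolves poorly, and don't boil it.

Before spending your samples, check that the site and its flanking residues are conserved in zebrafish, including both paralogues if duplicated. Then pilot both antibodies on spare embryos beside a positive lysate from a validated species. A correctly sized phospho band that disappears with a pathway inhibitor or lambda phosphatase treatment of the membrane is good evidence. Include a lane of one or two whole embryos too, since deyolking can cost you a labile signal.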